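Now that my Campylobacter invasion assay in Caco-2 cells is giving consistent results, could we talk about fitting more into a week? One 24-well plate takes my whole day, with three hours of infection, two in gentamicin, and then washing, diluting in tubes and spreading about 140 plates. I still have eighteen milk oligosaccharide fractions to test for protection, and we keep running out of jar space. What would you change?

I'd change the plating first. Dilute in a 96-well plate with a multichannel and spot 10 µL drops in triplicate, four dilutions per sample. Two samples per square plate turns 140 plates into 12, which should free your jars. Campylobacter spreads on wet agar, so dry plates well, try 2% agar and count while colonies are small. Compare against spreading once, and keep spreading 100 µL for low-count samples.

Leave the incubation times alone and stagger two 24-well plates by 45 minutes, each with nine fractions in duplicate plus untreated and killing controls. Three such days gives three independent runs of all eighteen.

Screen at one concentration, saving dose responses and bacterial viability checks for the hits. If jars still run short, airtight boxes with microaerobic sachets matched to their volume work well.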